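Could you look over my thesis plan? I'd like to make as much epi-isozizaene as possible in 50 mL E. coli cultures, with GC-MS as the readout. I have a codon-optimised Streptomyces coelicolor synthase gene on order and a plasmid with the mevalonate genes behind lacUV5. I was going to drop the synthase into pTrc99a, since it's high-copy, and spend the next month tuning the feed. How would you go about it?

Change the synthase plasmid before you spend that month. With your enzyme and pathway, a T7 package delivers about triple what pTrc99a does. The trc construct probably leaves the cells short of synthase, but early mevalonate enzymes also go up with T7, so extra precursor could be responsible as well.

Copy the working setup in full, since that is what carries the benefit. Clone your gene behind T7 in the high-copy ColE1 vector pBbE7a, and use a host that makes T7 RNA polymerase, such as DH1(DE3). Have your lacUV5 pathway on a medium-copy p15A plasmid. Build your planned trc construct as the control, in that very host with that very pathway plasmid.

Start both at 37°C in EZ rich medium with 10 g/L glucose. Add IPTG to 0.5 mM around OD600 0.6, then give them 72 hours at 30°C under 20% decane, and compare titres.

Once T7 has beaten your control, make it your base strain and do the feed tuning on that.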